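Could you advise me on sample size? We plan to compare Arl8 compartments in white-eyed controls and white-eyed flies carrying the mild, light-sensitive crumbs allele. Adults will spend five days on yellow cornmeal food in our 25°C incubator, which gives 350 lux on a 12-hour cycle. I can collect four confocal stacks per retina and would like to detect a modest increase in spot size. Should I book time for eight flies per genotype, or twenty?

Any sample size assumes that your conditions produce the effect, and yours depends on an input that you are keeping low. If a weakness shows only under strain, reducing the strain shrinks the very difference you want to estimate. Extra animals then give you a more precise estimate of almost nothing.

In these eyes the strain comes from light, probably through the rhodopsin that has to be cleared. Nobody knows the minimum needed, but darkness abolishes the difference, and even the normal Arl8 pattern in controls is dependable only with bright days. At 350 lux, twenty flies could give you a persuasive false negative.

So change the lamps before booking. Use 2,100–2,500 lux at the vials for 12 hours, followed by 12 fully dark hours, which leaves this mutant's retina intact for ten days. Run a five-day pilot, dissecting both genotypes about six hours after lights-on. Check that control compartments line up along the photoreceptors and that mutant rhabdomeres look whole with phalloidin. Average spot size per stack and divide by that experiment's control mean, then combine the stacks from each fly, since they aren't independent. Choose between eight and twenty from the fly-to-fly variation in that brightly lit pilot.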